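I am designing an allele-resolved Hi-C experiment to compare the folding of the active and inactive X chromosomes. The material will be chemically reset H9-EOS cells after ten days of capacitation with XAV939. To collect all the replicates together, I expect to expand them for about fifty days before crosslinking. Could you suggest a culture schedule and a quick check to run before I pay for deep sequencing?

Most people would keep Wnt inhibited by moving into XAF (XAV939, Activin A and FGF2), then run a quick PCR. But these cells shed their inactive X marks faster in XAF than in E8. By day fifty, bulk XIST would be gone, and your supposedly inactive X map would describe an eroded chromosome. In E8, XIST at that point remains near its three-week level.

When capacitation ends, save RNA, fix coverslips and freeze vials. Feed daily with E8 and follow XIST by quantitative PCR every few passages. Crosslink each replicate as soon as it is large enough, because E8 is no permanent safeguard.

PCR alone cannot qualify the material, since naïve cells also express XIST. At baseline, three weeks and crosslinking, combine H3K27me3 staining with XIST and XACT RNA-FISH. Count nuclei lacking both the XIST cloud and the H3K27me3 domain as eroded, whatever XACT shows. Use single-cell allelic expression to establish which X is silent.

Sequence the earliest E8 harvests that keep both marks in about nine cells out of ten.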